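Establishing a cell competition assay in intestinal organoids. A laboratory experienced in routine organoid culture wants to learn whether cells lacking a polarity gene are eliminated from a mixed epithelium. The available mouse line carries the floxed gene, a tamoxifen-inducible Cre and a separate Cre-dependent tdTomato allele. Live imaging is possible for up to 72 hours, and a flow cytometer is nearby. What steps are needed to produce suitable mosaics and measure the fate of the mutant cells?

I would induce sparse mosaics with a short 4-hydroxytamoxifen pulse, follow the mutant fraction by flow, and use imaging to see how cells are lost. The main catch is that reporter and gene recombine independently, so red cells are not necessarily mutant.

1. Derive organoids from about three floxed mice and from controls carrying Cre and tdTomato with a wild-type gene. Treat both identically to account for Cre toxicity and neutral drift.
2. Two days after passage, titrate 4-hydroxytamoxifen from about 10 to 500 nM for four to six hours, aiming for 10 to 20 percent red cells. Include vehicle to measure leakiness.
3. Sort red and non-red cells at 48 to 72 hours and quantify deletion in both by qPCR or digital PCR. Stain for the protein to establish when it disappears.
4. Make nearly fully mutant cultures too, starting with 1 µM for 24 hours. These are essential, because competition means that mutants survive among themselves but lose beside normal cells.
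5. Measure the red fraction among live single cells on days 2, 4, 7 and 10, using three wells per condition and matched passaging. Normalise to day 2, and add counting beads to distinguish loss from slower expansion.
6. Image 20 to 30 organoids per condition for 48 to 72 hours from the onset of protein loss, taking stacks every 15 to 20 minutes. Plate close to the glass and include a green caspase reporter. Score divisions, death and apical or basal extrusion, noting whether death precedes extrusion.
7. Compare clone borders with interiors, and crypts with villus-like regions, where shedding is normal. Use mice as the biological replicates.

Loss exceeding that of control clones, concentrated at borders and absent from fully mutant cultures, is good evidence for competition.

If tdTomato reports deletion poorly, aggregate fragments of validated red mutant organoids with unlabelled wild-type fragments before embedding. This also lets you vary the starting ratio, provided the mutants can be maintained.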